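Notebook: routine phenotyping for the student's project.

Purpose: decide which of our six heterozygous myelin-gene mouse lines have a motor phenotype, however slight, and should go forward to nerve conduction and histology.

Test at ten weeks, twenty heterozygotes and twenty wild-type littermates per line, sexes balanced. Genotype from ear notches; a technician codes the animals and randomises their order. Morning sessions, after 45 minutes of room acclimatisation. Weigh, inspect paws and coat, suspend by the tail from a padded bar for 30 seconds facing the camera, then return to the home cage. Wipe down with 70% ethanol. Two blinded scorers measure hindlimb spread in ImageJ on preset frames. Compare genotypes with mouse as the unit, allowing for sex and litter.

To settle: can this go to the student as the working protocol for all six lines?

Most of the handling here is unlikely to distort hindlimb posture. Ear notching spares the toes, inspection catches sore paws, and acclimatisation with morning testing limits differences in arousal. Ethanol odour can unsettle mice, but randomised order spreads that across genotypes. The duration needs more thought, because the aim is to find even slight impairment in young heterozygotes. Would it appear within thirty seconds? A mouse might adopt a normal posture yet fail to sustain it. Reasoning cannot say how long that takes, and the answer rests on limited experimental evidence from neuropathic mice. Mildly affected animals can remain spread for the first minute or two and show narrowing at four to five minutes, whereas most wild types remain spread for six.

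None of the planned controls would reveal this. Littermates and heterozygotes would look alike throughout the recording, both blinded scorers would correctly agree, and twenty mice per group would make the negative look convincing. Nerve conduction could contradict it, but rejected lines would never get that far.

The student should instead film one continuous six-minute suspension, with ethical approval and a rule to stop for distress. Hindlimb angle should be measured minute by minute, since onset may differ between lines, with 1–2 minutes as the early reference and 4–5 minutes as the primary comparison.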